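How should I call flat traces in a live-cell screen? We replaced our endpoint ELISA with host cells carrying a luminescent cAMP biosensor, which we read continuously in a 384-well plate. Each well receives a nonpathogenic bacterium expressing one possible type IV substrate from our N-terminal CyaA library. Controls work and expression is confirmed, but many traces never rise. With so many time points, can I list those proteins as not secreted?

Best answer: Call them inconclusive. Every time point watches the same fusion, and no detector can see delivery that the tag has prevented. Some substrates need CyaA on the C-terminus to transfer well, even though that end usually holds the signal. Build the mirror library with identical expression elements, verify the products, and plate both libraries in secretion-competent and secretion-deficient bacteria. Include every family member, because relatives can behave oppositely. A reproducible, secretion-dependent rise above background in either format counts. Precedents are few, so you'll learn the extra yield only by running both.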